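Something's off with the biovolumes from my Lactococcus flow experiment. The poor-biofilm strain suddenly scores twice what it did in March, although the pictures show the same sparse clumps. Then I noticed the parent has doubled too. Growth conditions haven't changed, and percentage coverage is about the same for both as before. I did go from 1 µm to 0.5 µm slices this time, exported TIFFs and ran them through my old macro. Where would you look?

I'd look at the voxel depth. Your macro probably still assumes 1 µm, so twice as many slices gives twice the volume, while coverage stays the same.

1. Open an exported TIFF and check the depth (Image > Properties in Fiji). It should be 0.5 µm, but exporting can lose the calibration.
2. Check the macro for a hard-coded depth, or a voxel count that's never multiplied by slice spacing.
3. To confirm, run one new stack with every second slice removed and the depth at 1 µm. It should give roughly the March value.

Correct the depth and rerun, with no need to reimage. If it was already being handled correctly, compare thresholds, pinhole settings and March's calibration. Importing the original files through Bio-Formats and having the macro read their spacing will prevent a repeat.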